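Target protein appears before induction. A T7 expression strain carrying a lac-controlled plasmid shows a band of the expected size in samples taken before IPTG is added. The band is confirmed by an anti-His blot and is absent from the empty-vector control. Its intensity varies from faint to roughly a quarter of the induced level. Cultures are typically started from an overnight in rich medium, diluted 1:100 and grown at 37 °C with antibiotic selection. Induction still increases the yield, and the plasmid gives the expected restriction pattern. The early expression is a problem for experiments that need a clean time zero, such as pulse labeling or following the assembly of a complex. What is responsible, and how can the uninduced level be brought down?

The likeliest cause is leaky T7 polymerase expression from the host's lacUV5 promoter, since a little polymerase makes a lot of protein. The variability probably comes from the overnight: stationary phase raises cAMP, tryptone can contain traces of inducing lactose, and the resulting protein carries over. Insufficient LacI can add to this, particularly with a high-copy plasmid lacking its own lacI.

Add 0.5 to 1% glucose to plates, starter and main culture. Start from a fresh transformant, keep the starter below saturation, and induce at an OD600 of about 0.5. For pulse labeling, a defined glucose medium is better still.

To locate the leak, blot equal cell amounts from the overnight and the preinduction culture, with and without glucose. A strong overnight band that fades with growth indicates carryover, whereas a steady band indicates continuing synthesis.

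If synthesis continues, use a T7lac vector carrying lacI and add pLysS, whose T7 lysozyme inhibits basal polymerase, though induction may be slower. The fallback is BL21-AI, which puts the polymerase under tighter arabinose control. Grow it with about 0.1% glucose and induce with 0.2% arabinose, plus IPTG for T7lac.

Check time zero against a dilution series of induced lysate to put a number on the remaining leak. For labeling, rifampicin added after the polymerase has accumulated suppresses host transcription while sparing T7.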